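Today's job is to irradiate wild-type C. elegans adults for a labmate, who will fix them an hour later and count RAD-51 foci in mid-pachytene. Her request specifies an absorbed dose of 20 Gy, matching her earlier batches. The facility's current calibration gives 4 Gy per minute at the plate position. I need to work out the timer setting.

I would need care if I were deriving a dose from a desired focus count. Standard break yields overpredict induced RAD-51 foci about threefold in these nuclei, which gain roughly 0.7 per Gy. Reports vary between labs, so that slope needs checking against local counts.

But her request is already in Gy, and converting dose to time involves no assumption about breaks or foci. I simply divide 20 Gy by 4 Gy per minute. I will set five minutes and put the plates at the calibrated position.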